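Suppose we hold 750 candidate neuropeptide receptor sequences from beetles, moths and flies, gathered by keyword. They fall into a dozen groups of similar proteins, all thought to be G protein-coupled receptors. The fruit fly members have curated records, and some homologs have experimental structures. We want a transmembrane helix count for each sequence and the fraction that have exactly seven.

These sequences arose by duplication and divergence, so relatives share whatever features mislead a predictor. If group g makes up a fraction f(g) of the collection and is counted correctly with probability a(g), then

family accuracy = Σ f(g) × a(g).

A nonredundant benchmark averages over different proteins and supplies neither term. A blind spot that barely dents its score costs us a third of our counts if it affects a group that large. Profiles and a familiar fold do not guarantee a high a(g) either. The procedure follows from this.

First, keywords admit nonmembers, so we estimate the expected seven-helix fraction from curated records.

Second, targeting peptides can be miscounted, so we remove signal and transit peptides. Signal cleavage leaves a non-cytosolic N-terminus, which we impose.

Third, and most importantly, a(g) must be measured. We score several predictors with different algorithms on well-characterized members of each large group.

Fourth, shared descent also tends to preserve topology. We transfer experimental assignments from homologs above 40% identity and 80% of the query's length, with every helix aligned.

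Fifth, better sources deserve more influence. We set each predictor's weight w to its per-protein accuracy, from 0 to 1, and use about 20 for experiments. For label k at residue i,

S(i,k) = (Σ w of sources assigning k at i) / (Σ w of all sources).

Residue votes need not form a possible topology, so S constrains a topology hidden Markov model. Its best path yields the count.

Sixth, for a sequence of length L,

reliability = (1/L) × Σ posterior probability of each best-path label.

We recalibrate a starting cutoff of 0.85, then inspect low scores, disagreements and counts other than seven before computing our fraction.

The thresholds are empirical, and the family evidence comes from older tools on GPCRs, with no blind consensus test. Rankings conflict between labs even for GPCRs, so check the finished pipeline on known receptors withheld from tuning.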